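When does an identifying mark stop identifying? In stool from people with short bowel syndrome, genes taken to indicate bacterial bile acid conversion appear even where little conversion occurs. Other bacteria probably supply similar genes, so the capacity is overcalled.

In mouse colon, the surface proteins used to recognise immune sentinels called dendritic cells also pick out certain macrophages, which then inflate the count. Each test has travelled to a place where something else can pass it.

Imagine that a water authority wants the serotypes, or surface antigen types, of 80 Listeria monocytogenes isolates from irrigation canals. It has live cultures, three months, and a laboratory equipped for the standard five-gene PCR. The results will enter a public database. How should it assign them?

The convenient route again substitutes markers for identity in unfamiliar territory, inviting a merger of unlike groups. The five genes act like the cell's surface proteins, and unusual canal strains like the macrophages. Here the inflated category would be serotype 1/2b.

Its signature, the genes prs and LMOf2365_2059 alone, has two other known sources in surface water. One is a 4b clone missing LMOf2365_1900. The other comprises 1/2a strains that lost lmo0737 and gained LMOf2365_2059. Retesting finds the same genes. The authority can start with PCR, but should confirm each apparent 1/2b by genome-wide relatedness to serotyped references, or with full O and H antiserum panels. Until then, the entry should read "PCR profile IIb, serotype unconfirmed."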